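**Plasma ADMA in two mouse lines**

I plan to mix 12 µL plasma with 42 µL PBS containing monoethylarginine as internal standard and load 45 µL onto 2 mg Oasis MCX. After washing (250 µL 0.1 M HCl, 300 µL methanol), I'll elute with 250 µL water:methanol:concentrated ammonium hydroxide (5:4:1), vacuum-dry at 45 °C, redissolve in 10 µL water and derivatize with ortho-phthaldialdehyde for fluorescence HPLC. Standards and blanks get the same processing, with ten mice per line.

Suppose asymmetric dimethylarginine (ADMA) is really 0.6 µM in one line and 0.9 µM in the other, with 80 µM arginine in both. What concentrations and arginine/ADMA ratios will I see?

Your detector responds to fluorescent derivatives of primary amines, so specificity comes from the extraction and the column. Extraction loss could hide signal, but arginine, ADMA and monoethylarginine share a strongly basic guanidino group, stay bound through the acid and methanol washes, and elute as ammonia brings them near net neutrality. Shared losses cancel against the internal standard, and your extracted standards correct consistent differences. Salt does compete for such a small bed, but standards made in PBS experience much the same competition. Erasing your difference would require relative ADMA recovery to be a third lower in one line only, which is implausible.

A coeluting amine could instead add signal. With no ADMA present, you should see baseline at its position, with symmetric dimethylarginine and homoarginine nearby. Roughly 0.2 µM of unresolved symmetric isomer would shrink the 1.5-fold difference to about 1.4-fold, but these compounds are routinely resolved, and your processed blanks cover reagent peaks. The 10 µL of plasma loaded supplies 6 or 9 pmol of ADMA, ample for fluorescence.

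You should see about 0.6 and 0.9 µM ADMA, with 80 µM arginine in both lines, giving arginine/ADMA ratios of about 133 and 89, respectively.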